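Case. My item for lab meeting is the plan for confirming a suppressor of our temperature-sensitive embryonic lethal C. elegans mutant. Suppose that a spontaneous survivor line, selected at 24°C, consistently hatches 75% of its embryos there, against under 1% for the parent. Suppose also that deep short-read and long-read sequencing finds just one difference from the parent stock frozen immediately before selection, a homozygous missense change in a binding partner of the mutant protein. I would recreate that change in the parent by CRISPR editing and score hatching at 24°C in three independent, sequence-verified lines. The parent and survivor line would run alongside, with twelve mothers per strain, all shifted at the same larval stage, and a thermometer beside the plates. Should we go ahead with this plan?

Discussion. The claim under test is that one missense change is sufficient to rescue hatching. Selection at 24°C could also have favoured a duplication, a reversion or another suppressor, but deep sequencing with both read lengths against the immediate parent leaves little room for these. Prolonged warmth might instead have produced an inherited epigenetic state, or the survivor might carry different microbes. Neither need appear as a genomic difference, but the edit is made in the unselected parent, so the plan already separates the mutation from that history.

Editing has effects of its own. Cas9 can cut elsewhere, repair can be imperfect, and each line passes through a single founder. Sequence verification covers the target, and the same accidental suppressor is very unlikely to arise in three independent lines. Any silent changes used to prevent recutting would be shared, but it is far-fetched that they would reproduce the rescue seen in a survivor that lacks them. Edited animals can be recovered by genotype at the permissive temperature, so making them requires no renewed selection for survival.

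The assay could mislead if plates ran cool, since temperature-sensitive mutants can respond sharply to a degree or less. The thermometer would reveal that, and the parent alongside is an even more direct indicator, because it would begin hatching too. Maternal protein made before the shift could rescue early embryos, but shifting every strain at the same larval stage equalises that exposure. Embryos from one mother are not independent, yet twelve mothers per strain are ample to distinguish 75% from under 1%.

Rescue would not prove that binding between the two proteins is restored, but the experiment is meant to identify the suppressor, and that does not depend on its mechanism. Reverting the change in the survivor would add little if the recreated lines match it.

None of these objections survives as a reason to alter the design, and rescue is very likely. Go ahead as planned. Hatching near 75% in all three edited lines, with the parent still below 1%, would confirm the suppressor.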